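Living things bring their recent circumstances into an assay, however carefully the assay is standardised. Two things I've been reading show this.

Breeders estimate cereal hardiness from the fluorescence of frozen and thawed leaves. Leaves gathered after weeks of frost predict survival better than newly hardened ones, possibly because frost alters their photosynthetic membranes, so the sampling date changes what the test means.

Mouse melanoma cells that have been allowed to crowd their dish turn black and form smaller or fewer tumours when injected. They pass a viability test, but have probably moved into a more mature, slowly dividing state.

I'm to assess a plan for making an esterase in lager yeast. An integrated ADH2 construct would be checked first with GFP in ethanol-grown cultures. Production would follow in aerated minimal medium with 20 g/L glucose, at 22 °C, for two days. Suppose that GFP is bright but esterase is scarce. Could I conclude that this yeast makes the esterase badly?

I couldn't, because the cells' past would change along with the protein. The ethanol check resembles the early leaf, sampled without the experience that matters. Glucose exhaustion resembles crowding, and might leave live cells performing poorly. I could be discarding a good enzyme for a promoter's failing.

In Saccharomyces cerevisiae, ADH2's strength on ethanol doesn't survive the diauxic route: expect about thirtyfold less, for reasons still unsettled. In lager yeast I can only suspect this. I'll split one ADH2-GFP stock between ethanol and our glucose batch; dimness only in the batch would implicate the promoter. Unlike crowding, the shift is essential to our process, so I'll also track SSA1 and HXT7 through it. In S. cerevisiae they peak near 48 and 24 hours, making SSA1 my first replacement to try.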